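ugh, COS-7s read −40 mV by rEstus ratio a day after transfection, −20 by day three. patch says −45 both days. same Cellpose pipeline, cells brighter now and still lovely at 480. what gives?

My bet is that sensor is accumulating in internal compartments, probably acidic ones, where it's dim at 480 but still excited at 400. That lowers the ratio and reads as depolarization while your 480 images look lovely.

Compare the 400 images from both days for perinuclear puncta. Cellpose's filled masks would include them, and subtracting untransfected autofluorescence won't remove them. Reanalyze both days and your calibration cells using a thin membrane ring located at 480 and applied to both channels, avoiding the puncta. Since the cells are brighter, also check raw 480 pixels for saturation, which needs a shorter exposure and rescaling. If neither fits, plot ratio against brightness and revisit background subtraction, whose errors shift with expression.

If the gap persists, use less DNA and stick to day one, where patch and imaging agree. If you need day three, calibrate on patched day three cells, still using rings, since calibration absorbs only the average internal signal.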